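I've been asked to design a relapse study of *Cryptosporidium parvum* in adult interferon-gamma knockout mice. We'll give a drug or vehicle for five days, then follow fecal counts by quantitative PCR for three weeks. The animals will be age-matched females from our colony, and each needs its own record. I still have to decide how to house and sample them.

Separate cages appeal to me, because a cagemate couldn't then reinfect a cured mouse. But removing contact between subjects also changes how each one lives. A precaution meant to tidy up an observation can weaken the thing observed.

I know that dexamethasone-treated mice can have much lighter *C. parvum* infections alone than in fours, with detectable shedding in just over half rather than nearly all. If my knockouts respond similarly, vehicle controls might barely shed, and negative samples after treatment would say little about cure. That's only a suspicion. The effect is untested in genetically immunodeficient mice, and with no known cause I can't reason my way to whether it carries over.

I'll therefore start with a pilot of untreated infected knockouts, some alone and some in several cages of four, with the same inoculum and humane endpoints. It should tell me how many shed, how heavily, and whether shedding lasts through the follow-up period. If the solitary mice shed reliably, I can use single cages.

Otherwise I'll keep fours throughout and randomize whole cages. Since I couldn't then distinguish an individual's relapse from reinfection, recurrence would be scored by cage, with cage numbers set accordingly. Each mouse can still have its own record: I'll mark it, collect its pellets during about ten minutes in a clean beaker, and put it straight back with its group.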